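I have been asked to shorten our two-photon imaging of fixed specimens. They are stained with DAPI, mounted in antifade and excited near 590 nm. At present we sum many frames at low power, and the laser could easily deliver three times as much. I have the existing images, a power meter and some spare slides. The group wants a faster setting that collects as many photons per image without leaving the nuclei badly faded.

My first instinct is squared signal and cubed bleaching, which would mean 27 times faster fading and triple the damage per image. But that cube comes from other fluorophores. For mounted DAPI at this wavelength, I should expect a bleaching exponent b above 1 and at most 2, with a signal exponent s near 1.7.

What matters is their difference, because bleaching at matched counts scales as the power ratio raised to b − s. Tripling should fade the dye 3–9 times faster, yet cost only about 0.5–1.4 times as much per image. I will budget for the high end, and nearer 1.8 if the signal saturates.

Those figures are calculated from thin evidence, so I need my own. On the spare slides, I will record signal per frame, S, and fading per frame, k, at three or more powers, using fresh fields and correcting for laser drift. Log–log slopes give b and, below any flattening, s. Then I will take the fastest setting with acceptable k/S and inspect finished images at equal counts.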